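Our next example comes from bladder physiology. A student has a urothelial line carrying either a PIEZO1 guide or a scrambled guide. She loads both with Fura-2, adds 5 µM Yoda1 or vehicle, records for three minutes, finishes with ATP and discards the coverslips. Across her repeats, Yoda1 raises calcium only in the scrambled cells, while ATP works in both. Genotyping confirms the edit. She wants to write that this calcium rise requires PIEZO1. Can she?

Traces like these arise when an agonist opens channels and calcium reaches the dye within seconds. They tell you about a few minutes of channel activity.

Recall when that becomes a problem: someone uses a flat trace to vouch for a protein change measured after days in Yoda1. Such slow effects often do vanish with PIEZO1, but long exposure may open other routes, and a protein response can partly survive even when early transcript responses are blunted. Labs differ on this, so you would check in your own cells, comparing genotypes for every endpoint and using validated null clones before calling any remainder off-target.

Now look at what she did. She recorded for three minutes and threw the coverslips away. There is no long exposure and no later endpoint. Her claim concerns the very response she measured in both genotypes, and ATP shows that the edited cells can still produce a calcium signal.

So yes, the ordinary reading is right. She should compare peak responses across her independent experiments and report that, at this dose, the rise requires PIEZO1.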